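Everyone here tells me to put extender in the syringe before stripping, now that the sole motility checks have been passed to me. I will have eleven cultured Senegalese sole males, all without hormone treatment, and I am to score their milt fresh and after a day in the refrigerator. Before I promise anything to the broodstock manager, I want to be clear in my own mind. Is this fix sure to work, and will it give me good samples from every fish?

I can rely on the improvement, though not on a good sample from every male. In fish like ours, milt drawn straight into modified Leibovitz is more motile than milt collected dry and diluted minutes later, and more samples still have motile sperm after 6 or 24 hours at 4°C. That is established for these conditions, so I do not need a trial of my own.

Some males will still give too little usable milt, and I should expect only about a third of the sperm to swim in samples that move at all. Motility also drops within 6 hours, so tomorrow's readings will be lower. I will not promise more fertilized eggs, since that gain is untested.

I will line up spare males and load each 1 ml syringe with 200 µl of medium. Then I will draw in 50 µl of milt, urine included, and put it on ice. I will check 1 µl in 19 µl of seawater, aiming for within 30 minutes, record any duds, and refrigerate the good samples for the next day.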